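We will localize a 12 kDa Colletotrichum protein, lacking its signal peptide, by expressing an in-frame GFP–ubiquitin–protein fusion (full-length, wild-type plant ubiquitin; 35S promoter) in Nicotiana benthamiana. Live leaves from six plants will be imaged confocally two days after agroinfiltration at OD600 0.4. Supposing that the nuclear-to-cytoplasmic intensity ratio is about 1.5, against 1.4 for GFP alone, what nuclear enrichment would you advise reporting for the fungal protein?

Let's draw the construct with its sizes: GFP at 27 kDa, ubiquitin at 8.6 kDa and the fungal protein at 12 kDa, making about 48 kDa. We only see GFP, so we need to know whether it is still attached to the fungal protein when we image.

Ordinary linker clipping often leaves plenty of a fusion intact. Here, though, we have wild-type ubiquitin ending in Gly75-Gly76, followed by another protein. That is how the plant's own ubiquitin precursors are built, and its deubiquitinating enzymes cut precisely after Gly76. A proline immediately after the junction would slow them greatly, but nothing in the design specifies one.

Now we put the rates side by side. Cleavage takes roughly seconds to minutes, often during translation. GFP needs tens of minutes to become fluorescent, and we image protein accumulated over a day or so. Even allowing the intact fusion a five-minute lifetime against roughly 1,000 minutes of accumulation, we would have under 1% intact. Could 35S expression saturate the enzymes? That is unlikely, since they continuously process and recycle one of the cell's most abundant proteins.

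So we are watching GFP–ubiquitin, about 36 kDa, which can diffuse through nuclear pores and be conjugated to host proteins, including histones. A ratio of 1.5 against 1.4 fits that well. Meanwhile, the released fungal protein is invisible and could be nuclear, cytoplasmic or degraded.

We should report no enrichment value for the fungal protein, and we cannot claim that it lacks enrichment either, because the 1.07-fold difference describes the detached tag. An anti-GFP blot should show a band near 36 kDa, probably with larger conjugates, and little or no 48 kDa fusion. To get the localization, we should remove ubiquitin, fuse GFP through a simple linker, ideally at each end in turn, confirm that the fusions are intact and image again.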